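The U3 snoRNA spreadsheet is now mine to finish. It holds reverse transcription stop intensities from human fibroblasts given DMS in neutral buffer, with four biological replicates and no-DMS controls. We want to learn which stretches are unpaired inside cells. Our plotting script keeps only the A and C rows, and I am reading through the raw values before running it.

A U in a cellular RNA's sequence may really be pseudouridine, which apparently reacts with DMS more easily. Our script would silently discard that hint. I'll make it display uridines that repeatedly exceed background, while still excluding them from folding restraints.

The evidence is slim and others' experience is mixed, so each candidate needs CMCT mapping before I offer a structural explanation. That means treating fresh, DMS-free RNA with this carbodiimide, then alkali, and extending primers beside a control without CMCT. Reagent-dependent stops that persist probably mark pseudouridine. Otherwise, I'll consider local environment.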